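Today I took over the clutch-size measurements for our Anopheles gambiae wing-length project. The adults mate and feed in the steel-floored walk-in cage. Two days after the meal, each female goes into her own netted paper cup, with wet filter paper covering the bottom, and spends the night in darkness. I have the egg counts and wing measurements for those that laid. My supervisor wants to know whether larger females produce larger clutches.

An egg count arises in two steps: a female chooses where to lay, and we count whatever landed on the surface we collect. Before treating these numbers as clutches, I should ask whether she had somewhere else to put them.

Loose in the walk-in cage, she would have. On dark nights, females in large cages often lay on reflective floors, probably because the metal looks like water and a small dish is easily missed. If we collected there, I would move the dish next to their resting place and keep a dim light on it overnight.

But our females lay in individual paper cups. The wet paper covers the whole bottom, and they cannot reach the steel. Where they mated and fed does not affect how many of their eggs we recover. I have no reason to add a lamp or adjust the counts.

I will plot egg number against wing length, fit the usual regression, check the residuals and report the slope with its confidence interval, stating that it describes females that laid.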